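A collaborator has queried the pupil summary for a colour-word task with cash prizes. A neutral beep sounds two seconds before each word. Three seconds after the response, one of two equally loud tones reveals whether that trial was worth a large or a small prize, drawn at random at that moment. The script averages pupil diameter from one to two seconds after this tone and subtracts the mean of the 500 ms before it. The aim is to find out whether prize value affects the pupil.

**When to worry.** Mean diameter can mislead when an advance cue tells people what is at stake and you measure their preparation for a predictable target. Effort then appears to build at the last moment, and the lagging pupil has changed little by onset. That situation calls for a line fitted from about 700 ms before to 300 ms after the target.

**What applies here.** The prize is drawn and announced after the response. Participants cannot prepare differently for a value that has yet to be chosen, so the run-up to the word holds no prize effect to recover. The response of interest follows the tone, and the averaging window gives it time to develop.

**Action.** Keep the script. Remove blinks, subtract the pre-tone baseline, and average the planned interval for each person and prize. Compare large with small prizes using a paired test, and report the difference with its confidence interval. Plot the pooled trace to confirm that the interval covers the response. Describe any difference as a reaction to news of the prize.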